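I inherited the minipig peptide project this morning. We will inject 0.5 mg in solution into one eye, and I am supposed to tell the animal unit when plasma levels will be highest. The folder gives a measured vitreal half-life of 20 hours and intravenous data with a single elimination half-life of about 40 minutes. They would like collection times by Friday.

My first instinct is to empty the vitreous straight into blood, which puts the maximum a little after 3 hours. But those 20 hours only tell me how quickly peptide leaves. It might spend almost as long again on the way.

I'll calculate both cases. For the delayed one, with vitreous A, transit B and central C, I need dA/dt = −k1·A, dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C. Setting k2 = k1 gives Tmax ≈ 1/k1 + 1/k5, about 30 hours. A single working day of sampling would miss that entirely. I'll also move k2 threefold each way.

I can't assume the delay, since reports conflict and even large molecules sometimes peak early. To find out, I'll request 0.5, 1, 2, 4, 8, 14, 20, 28, 36, 48, 60, 90 and 120 hours.

Once concentrations arrive, I'll estimate k2 while leaving k1 and k5 at their measured values. Then I'll overlay both curves on the data to see whether the extra stage improves the ascent, maximum and decline.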